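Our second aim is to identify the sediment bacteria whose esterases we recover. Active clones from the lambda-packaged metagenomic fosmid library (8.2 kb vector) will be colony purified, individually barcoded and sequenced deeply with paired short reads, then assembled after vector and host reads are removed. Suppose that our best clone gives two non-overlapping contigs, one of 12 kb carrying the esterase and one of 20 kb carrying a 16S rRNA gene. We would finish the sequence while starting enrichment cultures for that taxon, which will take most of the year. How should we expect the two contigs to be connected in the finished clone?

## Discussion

Assigning the esterase to this taxon requires that both contigs came from one continuous piece of one genome. Colony purification and individual barcoding make a mixture of clones unlikely, but they only establish that the sequences share a clone.

My first thought is a single insert with a small assembly gap. That gives 32 kb plus 8.2 kb of vector, or about 40 kb, which lambda packages well. But deep sequencing of one fosmid should usually give one contig, so the break needs explaining. A repeat could do it, as could host filtering that removes conserved ribosomal RNA reads. That would be persuasive if the 20 kb contig ended within the ribosomal operon, but I have not been told that it does.

Removing vector reads could also create the break. If the molecule contains two vector copies, each followed by a different insert, subtraction leaves exactly two non-overlapping contigs. The total would be 12 plus 20 plus twice 8.2, or 48.4 kb, almost exactly the size of the lambda genome. Ligation can produce such alternating chains, and each vector with its own insert, at about 20 or 28 kb, is too short to package efficiently alone. Packaging therefore does not guarantee a single insert, and the two identical vector copies would vanish unnoticed during filtering.

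I consequently favour a circle running through vector, the 12 kb fragment, a second vector and the 20 kb fragment. This is not certain, since an ordinary gap also fits the size limits, but in that arrangement the fragments would probably come from unrelated organisms and the 16S gene would not identify the esterase's owner.

Before starting enrichments, I would return to the unfiltered reads. Vector junctions at all four contig ends, with vector coverage about twice that of the inserts, would confirm this structure. I would commit the year to that taxon only if a long read across the gap shows continuous genomic sequence joining the contigs.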